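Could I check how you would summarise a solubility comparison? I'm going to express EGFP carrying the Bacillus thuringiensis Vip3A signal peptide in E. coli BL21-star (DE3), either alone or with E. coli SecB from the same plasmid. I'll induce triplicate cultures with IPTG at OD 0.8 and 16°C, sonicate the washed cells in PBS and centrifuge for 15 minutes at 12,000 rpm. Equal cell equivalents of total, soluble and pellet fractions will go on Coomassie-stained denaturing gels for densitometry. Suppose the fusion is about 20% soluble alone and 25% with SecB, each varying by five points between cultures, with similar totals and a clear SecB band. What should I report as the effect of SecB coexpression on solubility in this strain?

Let's imagine our conclusion proves wrong despite matching totals and a clear SecB band. What couldn't those controls see? One candidate is SecB handing the fusion to host SecA, so that it never accumulates as a soluble complex. To hide a large benefit, that route would have to send much of the overexpressed protein into the pellet. Export capacity is limited, and periplasmic protein released by sonication would still count as soluble if it stayed unaggregated. Besides, SecA belongs to this strain, so any handover is part of the net effect we're measuring.

We also can't see whether the pellet contains unbroken cells. But hiding a doubling would require much poorer lysis specifically with SecB, which is unlikely with identical sonication and would leave conspicuous host bands in the pellet.

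Now let's size the difference. Taking five points as the standard deviation, three cultures per group give a standard error of about four points on the difference, and a 95% interval of roughly −6 to +16.

So we report that SecB coexpression gave no detectable improvement in solubility in BL21-star (DE3) under these conditions: 25 ± 5% versus 20 ± 5%, with the fusion mostly insoluble either way. A modest benefit remains possible, and we can't conclude whether SecB binds the fusion.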